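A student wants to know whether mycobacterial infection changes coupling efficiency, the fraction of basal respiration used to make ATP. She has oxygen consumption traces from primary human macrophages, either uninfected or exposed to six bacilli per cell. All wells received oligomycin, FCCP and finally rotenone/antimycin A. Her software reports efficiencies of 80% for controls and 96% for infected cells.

**Every heavily infected well received FCCP before its background was measured. Why does that matter?**

This sequence can inflate the final reading, sometimes beyond baseline, so subtracting it makes basal respiration and proton leak too small or negative.

**How would that affect efficiency?**

The numerator, baseline minus the oligomycin minimum, is unchanged. The denominator shrinks, making infected cells look more efficient.

**What should she do?**

She should repeat with matched wells given vehicle instead of FCCP, subtract their mean rotenone/antimycin A minimum from baseline within each condition, and use that denominator.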